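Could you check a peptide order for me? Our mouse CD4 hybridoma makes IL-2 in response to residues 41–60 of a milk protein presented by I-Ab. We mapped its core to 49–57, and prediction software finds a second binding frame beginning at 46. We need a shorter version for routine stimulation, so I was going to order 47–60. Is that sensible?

Order 45–60, which keeps four native residues before your core. Those beyond the usual P-2 and P-1 contacts can add severalfold to potency, and glycines replace them only partly. Leave residue 46 in, because cutting it may cost more than the second frame does. This default rests mainly on one epitope and one allele, so titrate 45–60 and 47–60 beside the parent with matching terminal chemistry. Accept a shortened peptide only if both its EC50 and its maximal IL-2 response match the parent's across repeated experiments.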